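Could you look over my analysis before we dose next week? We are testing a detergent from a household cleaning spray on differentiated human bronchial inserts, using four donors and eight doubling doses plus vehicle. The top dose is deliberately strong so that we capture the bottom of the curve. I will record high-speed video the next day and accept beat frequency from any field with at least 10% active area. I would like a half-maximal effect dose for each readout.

Your strongest doses may kill the epithelium, and the 10% rule will not reliably tell you when they have. Active area can fall in living tissue and climb again in dying tissue, accompanied by a believable frequency. Both values come from the same flickering pixels, so neither can vouch for the other. Let independent evidence of survival decide what enters your fits.

At the bench, use the very inserts you film. Save basolateral medium for lactate dehydrogenase (LDH), record, wash, read transepithelial resistance, and finish with resazurin. Fix a representative set for histology.

Next, express resazurin as percent viability: 100 × (sample − blank)/(vehicle − blank). Each donor needs its own vehicle controls from that run.

Then classify the inserts. A destroyed insert has low viability together with high LDH, a collapsed barrier or histological cell loss. Try 50% as the boundary, confirm it on pilot sections, and freeze it. Never reject on LDH or resistance alone, as even tissue below 200 Ω·cm² can recover. Interpret resazurin alongside them, because mild stress can push it upward.

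Now fit area and frequency using survivors only. Show destroyed inserts as crosses and tabulate them by dose as cytotoxic. A survivor with almost no active area stays in the area fit, since that is the impairment you came to measure. Its frequency counts only if area clears the noise floor and beating is visible. Otherwise, write "not quantifiable." Should too few doses remain, report the highest without an effect and the lowest with one.

Last, test the answer, because this exclusion rule rests on limited evidence. Graph each video measure against viability, replay any high-dose upturn, and refit at 30%, at 70% and with every insert. Compare your effect doses with those for LDH and resistance, since injured tissue can keep its normal rhythm.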